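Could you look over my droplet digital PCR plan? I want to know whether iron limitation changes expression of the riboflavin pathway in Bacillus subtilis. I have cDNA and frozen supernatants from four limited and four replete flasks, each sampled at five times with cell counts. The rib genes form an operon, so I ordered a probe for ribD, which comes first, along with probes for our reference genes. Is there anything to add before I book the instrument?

Add an assay inside each remaining rib gene. Droplets will count ribD precisely, but internal promoters, early termination or uneven RNA decay can let its neighbors rise or fall while it holds steady. Run all five times, and plot each gene's normalized limited-to-replete ratio, with confidence intervals, beside riboflavin per cell from your supernatants. Keep the genes separate, because averaging can cancel opposite responses. Describe the pathway as a whole only if they agree. Until then, a flat ribD trace tells you about ribD and leaves the others untested.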